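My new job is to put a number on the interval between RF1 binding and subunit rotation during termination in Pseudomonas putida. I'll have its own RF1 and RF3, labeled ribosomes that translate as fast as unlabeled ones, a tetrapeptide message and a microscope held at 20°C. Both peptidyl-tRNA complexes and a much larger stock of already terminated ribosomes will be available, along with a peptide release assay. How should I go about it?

Most people would ask whether the dyes cripple the ribosomes, but the normal translation rate is reassuring. The two stocks need more thought, because one has already been through the event I'm supposed to time. Used material needn't return to its starting state. If it stays primed, a second run omits part of the first, and the measurement gives no sign of the omission.

It would be economical to time rotation on the plentiful terminated ribosomes and add peptide release. But if they stay primed, my total will be short, and I may name the wrong step as rate-limiting.

That happens in E. coli. Ribosomes terminating with RF1 wait for an activation step of unknown cause, which rebinding ribosomes skip. With very short peptides it takes about 30 s at 20°C, though under 1 s at 30°C. Peptide release is too quick to account for it and RF3 doesn't hurry it, so the room-temperature sum is about tenfold low. For P. putida this is only a suspicion.

To settle it, I'll use the peptidyl-tRNA complexes, saturate with RF3 and omit recycling factor, so each ribosome can show a first binding and then later ones. Six-minute movies at 10 frames per second, with dyes lasting about 300 s, are a sensible start. I'll measure peptide release separately. If first bindings lag later ones by more than release explains, there's an extra step here too. Either way, my number will come from first bindings.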